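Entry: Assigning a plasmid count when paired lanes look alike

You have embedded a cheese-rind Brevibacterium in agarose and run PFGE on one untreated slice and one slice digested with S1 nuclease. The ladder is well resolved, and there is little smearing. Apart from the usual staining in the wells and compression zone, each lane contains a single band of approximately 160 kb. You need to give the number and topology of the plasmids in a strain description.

Cause: This pattern fits one linear plasmid, but it also fits a circle that migrates untreated, or two plasmids of similar size. In the last case, a circle stays in the well until S1 opens it and then runs with the other plasmid. Showing that the enzyme is active, or that the visible plasmid is linear, leaves that possibility open.

Remedy: Work through all six steps. Step 4 exposes overlap, and step 5 assigns topology.

1. Match the loading of the two lanes. Treat a stronger or broader S1 band as a clue only, because intensity also depends on copy number and DNA input.

2. Sequence the strain. However high the coverage, account for all contigs left outside the chromosome and known plasmids, starting with those encoding replication proteins.

3. Confirm suspected circles with outward-facing primers, and sequence across the join.

4. Transfer both lanes without trimming off the wells. Hybridize with a probe specific to each replicon, after excluding cross-hybridization. Signal that shifts from well to band with S1 identifies a retained circle. Signal in the band in both lanes identifies a migrating plasmid of either topology. Failure to detect another plasmid's replication gene does not exclude a divergent replicon.

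5. Use the assembly to select an enzyme that cuts each plasmid once, well away from possible ends. Circular DNA yields one full-length fragment. Linear DNA yields two shorter fragments, of which a probe may detect only one. Also try an enzyme that cuts the chromosome but has no site in the retained circle, whose signal should stay in the well.

6. Assign each replicon a place on the gel. A linear plasmid may assemble well below its gel size, so different assembled lengths can still belong to one band.

Reporting: Until the assembly is validated, write "at least one plasmid of approximately 160 kb, possibly linear; a co-migrating plasmid cannot be excluded."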